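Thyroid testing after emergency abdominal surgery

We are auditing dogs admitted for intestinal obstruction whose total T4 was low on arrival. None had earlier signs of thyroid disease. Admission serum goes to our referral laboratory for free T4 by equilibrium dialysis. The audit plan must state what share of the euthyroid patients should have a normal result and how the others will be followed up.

Quoting the rate for all sick dogs is customary, but it overpromises because it counts dogs with normal total T4.

1. Request the laboratory's rate for sick euthyroid dogs with low total T4, because measurement conditions can change it greatly.
2. Failing that, state a range from around 40% to above 95%, since the sparse evidence disagrees for unexplained reasons.
3. Check early samples, as outside figures may not transfer.
4. Retest after recovery, two to four weeks after discharge, because illness can lower free T4 without hypothyroidism.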